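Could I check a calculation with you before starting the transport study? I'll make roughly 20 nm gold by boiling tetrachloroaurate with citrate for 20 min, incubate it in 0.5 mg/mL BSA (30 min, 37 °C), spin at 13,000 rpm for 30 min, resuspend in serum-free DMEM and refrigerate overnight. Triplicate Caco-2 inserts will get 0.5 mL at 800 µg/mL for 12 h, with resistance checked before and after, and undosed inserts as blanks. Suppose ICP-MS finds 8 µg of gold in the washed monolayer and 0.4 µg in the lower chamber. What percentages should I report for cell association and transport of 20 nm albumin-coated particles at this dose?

We start with the dose: 0.5 mL at 800 µg/mL is 400 µg, taking that concentration as gold measured after resuspension.

Before dividing, we should ask whether the cells still meet 20 nm particles. DMEM's salt would aggregate bare citrate gold, and settling clumps would inflate cell association. Here, though, albumin goes on first. Is there enough? A typical citrate preparation holds roughly 50 µg of gold per mL, with about 8 cm² of surface, needing around 3 µg of albumin. We supply 500 µg, over a hundred times that. The spin removes free albumin, but the adsorbed layer stays and generally protects against physiological salt, including overnight in the cold. Extensive clumping is therefore unlikely, and would announce itself as a shift from red to blue-purple. Single particles settle only about 0.2 mm in 12 hours, less than they diffuse.

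So we report 8/400, or 2% cell-associated, and 0.4/400, or 0.1% transported to the lower chamber in 12 hours, assuming resistance holds. “Cell-associated” is the right term because it covers both surface-bound and internalized gold, and 20 nm describes the gold core.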